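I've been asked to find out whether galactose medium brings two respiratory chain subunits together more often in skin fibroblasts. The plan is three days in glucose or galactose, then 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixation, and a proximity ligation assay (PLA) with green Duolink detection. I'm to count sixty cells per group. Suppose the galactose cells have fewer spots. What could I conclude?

I would be counting in cells that had first taken up a marker, in amounts set by their own physiology. If a marker disturbs a measurement, giving everyone the same dose is no guarantee of fairness, because the groups may retain different amounts.

My marker's uptake depends on membrane potential, which a change of fuel may shift. Both counts could be low, and unequally so. I might report that the subunits separate in galactose when those cells had merely lost more spots. So I couldn't yet conclude anything about association.

This MitoTracker, loaded before fixation, can lower the number of PLA spots detected. The cause is unknown, and I have no correction factor. I'll seed two sets per medium and process them together, keeping the counting set and its negative controls free of dye. The other set gets MitoTracker, to show location in single optical planes and to measure mitochondrial volume. If potential differs, I'll measure content by immunofluorescence on extra coverslips instead. If content changes, I'll also report mean dye-free spots divided by mean content per cell.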